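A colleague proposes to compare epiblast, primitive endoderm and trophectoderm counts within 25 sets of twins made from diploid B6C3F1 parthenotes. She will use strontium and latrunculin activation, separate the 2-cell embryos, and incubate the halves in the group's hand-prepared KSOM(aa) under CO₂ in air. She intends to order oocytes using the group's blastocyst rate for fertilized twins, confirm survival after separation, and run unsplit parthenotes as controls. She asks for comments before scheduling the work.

The medium and the oocyte order both need revising. Under these conditions, split parthenotes reach blastocyst too erratically in home-made KSOM(aa) to supply a lineage comparison. Fertilized twins develop well in it, so their rate will grossly overestimate her yield. Both of her checks would also look reassuring, because unsplit parthenotes thrive in this medium and both blastomeres survive nearly every separation. The cause has not been identified. It could be the recipe itself, or a borderline preparation that affects only fragile embryos.

She should first buy a commercial single-step human IVF medium. GM501 or SAGE 1-Step would do, as would Global, G-TL or CSC, with no proven ranking among them.

Next she should run a pilot from a single activation, sending some pairs into the purchased medium and the others into the group's. Sisters must receive the same medium, and each arm needs intact parthenotes. A workable schedule is to separate within 5 hours of first cleavage, a limit carried over from fertilized embryos. Each zona-free cell then goes into 75 µL in a round-bottomed 96-well plate, with no oil or feeding, for 72 hours at 37°C and 6% CO₂ in air.

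She should classify every pair as giving two blastocysts, one or none. Failure confined to the halves in both arms would direct her first to splitting and single-blastomere culture. Failure of the intact embryos too would direct her to oocytes, activation or incubation.

She should not reject a medium because sisters differ. A roughly twofold epiblast difference with similar trophectoderm is normal for fertilized twins, and the much thinner evidence for parthenotes looks alike.

Finally, she should divide 25 by her own fraction of pairs giving two blastocysts, then by the fractions retained at activation, splitting and imaging. I recommend placing the main order only after that calculation, and using the purchased medium unless the group's matches it on split parthenotes.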